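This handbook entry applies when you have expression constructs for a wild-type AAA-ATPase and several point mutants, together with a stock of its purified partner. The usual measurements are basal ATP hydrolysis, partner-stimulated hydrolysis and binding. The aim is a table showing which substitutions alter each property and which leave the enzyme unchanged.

1. Halve every cell harvest, including wild type. Lyse and purify one half with 1 mM ADP throughout and the other without, because either condition alone can create or conceal an apparent defect. Brief ATP exposure afterwards is no substitute.
2. Quantify by Bradford and equalise assay ADP, because ADP absorbs ultraviolet light and can inhibit hydrolysis.
3. Compare mutants with identically purified wild type and tabulate both conditions. Defects appearing in both are more securely mutational.
4. Pilot this on each new ATPase, since support comes from a single enzyme.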